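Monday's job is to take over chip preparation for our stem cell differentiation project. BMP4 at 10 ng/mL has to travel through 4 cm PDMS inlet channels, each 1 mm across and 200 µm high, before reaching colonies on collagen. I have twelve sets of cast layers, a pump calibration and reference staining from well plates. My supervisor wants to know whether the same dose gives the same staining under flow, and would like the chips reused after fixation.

The comparison only means something if the BMP4 arrives, so I need to stop the inlets collecting it. The MPC polymer Lipidure-CM5206 is suitable, provided I get the solvent right. Straight ethanol would be convenient, but I could end up with walls that hold as much protein as uncoated PDMS and then blame weak staining on flow. I'll use ethanol and chloroform at 1:9 by volume. Presumably the PDMS opens up as it swells and closes around the chains afterwards, although that mechanism is inferred.

Plasma bonding comes first. Then, in the fume hood, I'll mix 0.5 mL absolute ethanol with 4.5 mL chloroform. For 0.5 wt%, I need 7.1 g × 0.005/0.995, or about 36 mg of polymer.

One chip will go towards choosing the exposure, starting with a quick fill and watching for bulging or peeling. I'll then fill and empty the other inlets, keeping the colony areas dry. Everything that handles the liquid must be glass or PTFE, so no polystyrene dishes go underneath.

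I can't have chloroform leaching into the cultures. I'll try venting overnight and then applying vacuum, but as that timing is unproven, I'll wait for restored dimensions and unchanging weighings. Sterilisation and a buffer rinse follow.

My acceptance test needs an uncoated channel and an ethanol-only coating alongside the real preparation. Each gets three hours of medium with 0.2 mg/mL FITC-BSA at 5 µL/min, a water rinse and confocal imaging under the same settings. I'll express background-subtracted brightness as a fraction of the uncoated value, expecting a clear drop only with chloroform.

Reuse should be feasible, since the blocking can last through several rounds of fixation, ethanol and sterilising heat. I'll rerun the test after ours. Finally, the thin albumin evidence promises nothing exact for BMP4, and collagen may bind some, so I'll assay the effluent from a 10 ng/mL feed with and without collagen.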